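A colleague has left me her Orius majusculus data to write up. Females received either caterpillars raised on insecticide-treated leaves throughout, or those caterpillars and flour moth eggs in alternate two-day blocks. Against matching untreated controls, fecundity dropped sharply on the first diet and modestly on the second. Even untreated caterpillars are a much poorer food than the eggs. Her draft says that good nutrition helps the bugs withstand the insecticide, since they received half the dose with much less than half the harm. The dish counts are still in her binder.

A bug fresh from two days of rich food eats only about a third as much poor prey as one that lives on that prey, even when it has no alternative. It appears to sit out the interval on reserves. So I cannot read the dose off her calendar.

Relative intake is r × f, where r compares consumption per caterpillar block between the two diets and f is the share of time on caterpillars. With 0.3 and 0.5, I get roughly 15%. Such a small dose might explain the modest harm without any extra tolerance.

The 0.3 is only a thinly supported guide, so I need the binder. I will subtract losses in predator-free dishes, allow for dead females, check that equal numbers were offered, and calculate her actual r. I will also ask whether carcasses were drained equally, because otherwise kills will misrepresent dose. If the counts are inadequate, I will repeat several cycles. Until then, the tolerance claim comes out, and continuous feeding stands as the worst case.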